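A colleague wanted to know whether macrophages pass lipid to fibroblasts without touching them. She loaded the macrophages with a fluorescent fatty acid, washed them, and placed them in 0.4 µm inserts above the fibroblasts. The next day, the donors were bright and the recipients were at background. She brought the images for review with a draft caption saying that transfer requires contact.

That caption could mistake a blocked carrier for a need for contact. Albumin-bound fatty acids and exosomes fit through 0.4 µm pores, but large microvesicles and released lipid droplets may stay behind.

She should repeat the inserts alongside unfiltered conditioned medium, matching donor-to-recipient ratios. To prepare it, she should culture labeled, washed donors in dye-free medium for about 24 hours, spin that medium at 300 × g for five minutes, keep any floating lipid, and check microscopically that no cells remain. Sterile filtering, harder spins, and freezing could all lose the carrier. Recipients in a 24-well plate get about 500 µL each and are imaged at 6 and 24 hours. The final donor wash controls for carryover, and confocal stacks confirm internalization.

Uptake by either route shows that contact is unnecessary. Uptake from the medium alone suggests large carriers, although evidence for that explanation is thin. She can test it by comparing a 0.4 µm filtered portion. If both routes fail, she needs direct co-culture before suggesting contact dependence.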